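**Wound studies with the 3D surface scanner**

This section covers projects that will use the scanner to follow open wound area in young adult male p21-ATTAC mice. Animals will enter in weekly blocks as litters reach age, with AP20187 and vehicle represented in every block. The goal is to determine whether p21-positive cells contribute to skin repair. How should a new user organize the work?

1. Inject 2 mg/kg AP20187 or vehicle intraperitoneally 3 hours ahead of surgery. Wound edges express p21 within hours, and postponing treatment until day 3 yields no significant effect through day 6.
2. Record zygosity, and include both genotypes in each block when available. Pretreatment delays early closure in homozygotes but not significantly in heterozygotes, so using carriers indiscriminately could hide a contribution.
3. Scan immediately after surgery and on days 1–3, because the delay is an early one.
4. Stain a separate, full-sized cohort for p21 protein 24 hours after injection. Results are mixed across labs, and the scanner cannot confirm cell loss in our mice. Tally each skin layer separately, since dermal counts can fall while keratinocytes show little change.
5. Test the treatment-by-genotype interaction, allowing for block. Separate significance tests can disagree by chance.
6. Choose breeders from the dermal counts. Retain heterozygotes that deplete clearly and comparably to any homozygotes. If they deplete poorly, try homozygotes on the same schedule, and adopt them if they deplete clearly more.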